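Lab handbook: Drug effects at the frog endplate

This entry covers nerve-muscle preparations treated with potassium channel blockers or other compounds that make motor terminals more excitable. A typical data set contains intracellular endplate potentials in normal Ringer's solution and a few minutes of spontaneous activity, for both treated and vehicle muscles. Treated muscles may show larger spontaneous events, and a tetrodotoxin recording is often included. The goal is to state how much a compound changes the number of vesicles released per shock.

Take the single-vesicle amplitude from rare evoked responses. Spontaneous events at hyperexcitable terminals may contain several vesicles, and they can stay enlarged even when tetrodotoxin or calcium-free solution eliminates the giants. Using their mean or median can therefore understate release. Support for this is indirect and comes from fly mutants, so steps 7 and 8 test it in your preparation.

1. Record the mean evoked amplitude, V, in normal Ringer's solution. This is the response you will convert into vesicles.
2. Reduce calcium until about 80% of shocks fail, keeping the compound present and omitting tetrodotoxin. **Titrate every treatment group separately.** Treated terminals may need much less calcium, and only when release is this rare will about 90% of successes be single quanta.
3. Apply several hundred shocks well above threshold, so that failures cannot be blamed on an unexcited nerve. Gather about 100 successes, counting only those at the expected latency to exclude spontaneous events.
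4. Define q as the center of the first nonfailure peak in the amplitude histogram. Multiple releases bias the average success upward.
5. Compute m_low = ln(trials/failures). This Poisson estimate needs plenty of failures and does not carry over to normal calcium.
6. Report m = V/[q(1 − V/D)], where D is reversal potential minus resting potential. The bracketed correction allows approximately for nonlinear summation. Verify comparable resting potential and input resistance in the two solutions, since both affect q.
7. Lower calcium again. A true unit peak keeps its position as failures multiply and large responses thin out. Also divide the low-calcium mean, with failures scored as zero, by m_low. A result well above q suggests nonindependent release.
8. Compare q with vehicle minis. A normal q beside enlarged treated minis favors multivesicular events, and a persistently raised q suggests larger quanta. If treated minis equal their own q, the usual ratio is adequate.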